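Useful output often peaks at a moderate input and falls thereafter. Today's reading had a tidy example. When transfer RNA is caught on beads and digested in a small volume, beads beyond what the probe needs can cost much of the signal. They may obstruct digestion or trap the product. What I take from it is that oversupplying an early step can damage a later one.

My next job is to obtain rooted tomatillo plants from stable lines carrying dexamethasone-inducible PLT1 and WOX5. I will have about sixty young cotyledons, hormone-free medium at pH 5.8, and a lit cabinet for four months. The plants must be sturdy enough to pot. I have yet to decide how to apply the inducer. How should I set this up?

My instinct is to expose as much tissue as possible, which is another safety margin that might overshoot. Inducer would be my surplus, embryo initiation my capture, and maturation the later step that suffers. I could end up blaming good lines.

Tomato does this: 10 µM in the medium gives crowds of arrested globular structures, while a loaded bead gives fewer embryos that can make plants. The reason is unsettled, and for tomatillo it is only my suspicion.

I'll soak 10 µl alginate beads in medium with 10 µM dexamethasone, guessing at two hours, and put one on each upper surface over plain medium. Some explants will get solvent beads, and a few will get dosed agar. I'll grow cotyledonary embryos on without inducer and choose by rooted plants per explant.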